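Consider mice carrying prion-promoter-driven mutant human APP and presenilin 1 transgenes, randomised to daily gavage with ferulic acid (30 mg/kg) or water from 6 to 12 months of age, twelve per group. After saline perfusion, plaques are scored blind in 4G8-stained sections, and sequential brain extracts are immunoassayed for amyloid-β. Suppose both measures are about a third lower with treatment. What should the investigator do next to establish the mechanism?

I first want to know whether there is really less amyloid. Ferulic acid could conceivably interfere with antibody binding, and 4G8 also recognises APP. However, the compound is cleared quickly, the brains are perfused, and plaque scoring agrees with extraction. Masking a third of the signal in both assays seems very unlikely.

Next I wonder about the source of the peptide. Both transgenes depend on a prion promoter, so reducing its activity would lower amyloid in a way that says little about human disease. Because deposition compounds over months, a sustained fall in expression of roughly 20 to 30% might suffice. Still, I know of no particular reason for ferulic acid to repress this broadly constitutive promoter, and modest brain exposure makes that less persuasive. I consider it an unlikely explanation, though one that is cheaply checked in the samples needed for the mechanistic work anyway.

That leaves altered cleavage, clearance or aggregation. These make different predictions, and the fragments of APP are the most direct way to begin separating them.

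I would therefore start with the existing brains, measuring full-length human APP and presenilin 1, with their transcripts, alongside C99, C83, sAPPβ, sAPPα, and BACE1 protein and activity. I expect transgene expression to be unchanged, although a fall would need resolving in an APP knock-in model. With steady APP, lower C99 and sAPPβ would indicate reduced β-cleavage, while higher C83 and sAPPα would suggest increased α-cleavage. If processing is unchanged, I would measure amyloid-β clearance by microdialysis and examine aggregation. Finally, I would confirm the leading effect after short treatment in young, plaque-free mice, since plaques themselves raise local BACE1, and test whether restoring or blocking that step abolishes the amyloid reduction.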